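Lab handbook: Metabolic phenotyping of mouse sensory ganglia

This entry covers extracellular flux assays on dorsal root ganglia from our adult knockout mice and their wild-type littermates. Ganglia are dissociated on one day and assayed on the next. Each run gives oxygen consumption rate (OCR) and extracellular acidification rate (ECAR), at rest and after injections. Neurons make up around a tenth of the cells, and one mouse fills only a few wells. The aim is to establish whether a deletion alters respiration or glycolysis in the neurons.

Measure the non-neuronal contribution before considering purification. In overnight adult rat cultures it can be minimal for ECAR as well as OCR, probably because the neurons dwarf their neighbors. Estimates that assume highly glycolytic glia can therefore be far too high. The evidence is limited and comes from rats, so validate it in each mouse line.

1. Spin the suspension through 15% bovine serum albumin to remove myelin and debris. Resuspend in medium containing 10% serum and cytosine arabinoside, which restrains dividing cells.
2. Seed onto bare plastic, because coatings may anchor the neurons.
3. Shortly afterward, wash designated sister wells repeatedly with medium. This creates the essential control, since neurons attach weakly and other cells attach firmly. Establish the timing and number of washes by staining.
4. After overnight culture, run washed and unwashed wells with the same injections, so their rates are comparable.
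5. Fix and count NeuN and DAPI staining in the measured area. Confirm that non-neuronal cells remain plentiful, because a stripped well also reads low.
6. Divide the washed rate by the unwashed rate, both background-corrected. Multiply by the non-neuronal count in unwashed wells divided by that in washed wells, to allow for cell loss. Calculate this share for OCR and ECAR, resting and stimulated, in both genotypes.
7. Keep the mixed culture when the share could not plausibly account for the genotype effect. This spares handling and preserves large neurons. If it could, enrich or label the results as mixed-culture data.
8. Process each knockout with a littermate on one plate and analyze them as a pair, to control for preparation differences. Normalize to total nuclei and compare neuronal proportions, since fewer neurons can mimic a metabolic defect.

Treat the share as approximate. Residual neurons raise it, satellite glia may leave with the neurons, and isolated glia may act differently.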